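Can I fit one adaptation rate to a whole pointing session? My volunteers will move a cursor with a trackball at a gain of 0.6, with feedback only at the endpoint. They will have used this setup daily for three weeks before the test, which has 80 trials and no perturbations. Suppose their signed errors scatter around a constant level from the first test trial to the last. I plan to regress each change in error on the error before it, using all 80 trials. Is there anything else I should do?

Yes, you can fit the whole session.

Pooling trials causes trouble when people are learning an unfamiliar gain. Their adaptation rate is then lower early than late, probably because they are still working out the mapping. The rate is roughly one minus the lag-one autocorrelation of the errors, so an opening run of shrinking misses on one side of the target drags it down. People who merely start further off can then appear to adapt differently, and the early trials should be set aside.

Your volunteers will have had three weeks at this gain, and their errors are flat from the start. There is no opening run to remove. Cutting trials would only cost you precision.

Here is the calculation for each volunteer.

1. Keep the errors in trial order and keep their signs, for example with overshoots positive and undershoots negative.
2. Pair each error e[t] with the following change, e[t+1] − e[t]. Your 80 trials give 79 pairs.
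3. Fit e[t+1] − e[t] = b0 + b1·e[t]. The intercept allows for a constant aiming bias, and robust regression is a reasonable option if there are occasional slips of the hand.
4. Take −b1 as the rate and record its confidence interval.
5. If you want to say anything about correction, shuffle that volunteer's errors, say 1,000 times. Rebuild the pairs and refit after every shuffle, then compare the real rate with the shuffled range.

The last step matters even with practised people. A large random miss tends to be followed by a more ordinary one, so independent noise gives a rate near one without anyone correcting anything. A value within the shuffled range should not be offered as evidence of correction.

Go ahead with all 80 trials, and report each rate as an index of trial-by-trial adaptation.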